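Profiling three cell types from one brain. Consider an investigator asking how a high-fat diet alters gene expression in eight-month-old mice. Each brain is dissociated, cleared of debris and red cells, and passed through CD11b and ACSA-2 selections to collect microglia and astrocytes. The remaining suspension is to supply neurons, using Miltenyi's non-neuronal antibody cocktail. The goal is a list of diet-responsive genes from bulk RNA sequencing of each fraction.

Neuronal profiles of this kind come from cells that fail to stick to a column. They therefore include anything the antibodies labeled too weakly. Although the cocktail can deliver 90% purity or better, it may leave oligodendrocytes or endothelial cells, and neither earlier selection targets endothelium. If more vascular cells escape in one diet group, their transcripts will appear to be induced in neurons. Laboratories obtain different results for unknown reasons, so begin with a pilot.

Work in ice-cold DPBS with calcium, magnesium and 0.5% BSA. Spin the ACSA-2-negative cells at 300 × g for 10 minutes at 4°C and resuspend them in 80 µL. Add 20 µL of cocktail for 5 minutes at 2–8°C. Without washing, add 20 µL of anti-biotin MicroBeads for another 12 minutes at that temperature. Make up to 500 µL, load a rinsed LS column in the magnet, and collect the flow-through with two 1 mL washes.

Next, use RT-qPCR to compare neuronal Map2 and Tubb3 with markers of endothelium (Pecam1, Cldn5), oligodendrocytes (Olig2), other glia (Aif1, Gfap) and pericytes (Kcnj8, Rgs5). A clean fraction needs no modification. Where endothelium persists, **add 10 µL of CD31 MicroBeads together with the anti-biotin beads**. These do not target pericytes. Where oligodendrocytes persist, try anti-O4 MicroBead depletion before the cocktail.

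Support for the CD31 addition is limited, so process a split suspension with and without it. Ct(Cldn5) − Ct(Map2) should increase, by about one cycle per halving of relative endothelial signal. If contamination remains, titrate the beads while tracking neuronal recovery.

Measure yield as well, allowing for anything from roughly twenty thousand cells to several hundred thousand or more. Standard libraries need around 100 ng of RNA. With less, prepare every compared fraction by the same low-input method, such as 3′-end sequencing with unique molecular identifiers. Rare transcripts may still go undetected, and sorted nuclei are worth considering when subtype representation matters.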